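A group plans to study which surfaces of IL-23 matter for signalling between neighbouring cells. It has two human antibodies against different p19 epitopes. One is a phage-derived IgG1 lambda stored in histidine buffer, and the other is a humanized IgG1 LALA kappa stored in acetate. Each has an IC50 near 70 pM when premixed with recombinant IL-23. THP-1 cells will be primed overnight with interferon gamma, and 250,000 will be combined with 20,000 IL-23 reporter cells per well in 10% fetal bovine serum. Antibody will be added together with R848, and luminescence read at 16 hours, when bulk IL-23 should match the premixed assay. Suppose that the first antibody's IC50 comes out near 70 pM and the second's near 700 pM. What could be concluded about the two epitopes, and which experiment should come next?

My first thought is that the second epitope becomes harder to reach when IL-23 passes between neighbours. But the antibodies differ in more than epitope, so I need to ask what else could matter in coculture while staying invisible after premixing.

Histidine and acetate will be diluted to insignificance at picomolar antibody concentrations. Light chain class and discovery method offer no evident route to a tenfold shift. Bulk IL-23 should match between assays, and both antibodies face the same amount anyway.

Could it be kinetics? Premixing gives a slow binder a head start, whereas freshly secreted cytokine may reach a receptor first. Equal IC50s do not exclude that, or unequal recognition of native and recombinant IL-23, so both remain possible.

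Then there is the Fc, a known difference for which the coculture supplies a binding partner. Interferon gamma raises the high-affinity receptor CD64 on THP-1 cells. It binds monomeric human IgG1, LALA greatly weakens that binding, and fetal bovine serum supplies little competing IgG. The first antibody could therefore coat the producing cells and catch IL-23 as it emerges, while the second remains in solution. Simple depletion by those receptors would weaken the first antibody, which is the wrong direction.

But doesn't the first antibody's unchanged IC50 argue against any such help? Not necessarily. Reporters crowded among producers may see much more IL-23 than the bulk concentration suggests. Thus 700 pM could be ordinary performance for an untethered antibody, with 70 pM reflecting a compensating advantage. Making the Fc regions match would test this directly, whereas epitope mapping would not.

I would conclude nothing yet about the epitopes. Next I would put each pair of variable regions on both wild-type and LALA IgG1 and titrate all four in the same coculture, confirming that their premixed potencies still match. I expect potency to follow the Fc, with the first antibody weakening as LALA and the second improving as wild type. I am moderately confident, since kinetics could also contribute. Only a gap that survives Fc matching would send me back to the binding sites.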